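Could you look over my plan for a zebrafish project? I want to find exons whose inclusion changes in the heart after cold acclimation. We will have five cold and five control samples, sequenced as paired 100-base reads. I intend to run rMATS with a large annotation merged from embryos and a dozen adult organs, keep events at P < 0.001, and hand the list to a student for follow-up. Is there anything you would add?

rMATS builds its candidate events from the annotation, so isoforms from embryo or brain become candidates even if no heart expresses them. Such surplus can greatly lengthen the significant list. Some additions are real, while others are absent structures that perhaps reach significance on changing reads shared with expressed isoforms. Your strict cutoff will not remove them all. The effect is large in spike-in RNA, but it could be smaller or larger in your hearts, so measure it before the student starts.

1. Align the reads once and run rMATS with the merged annotation.
2. Estimate transcript abundance and make a second annotation containing isoforms expressed in either cold or control hearts. Be generous, because dropping expressed isoforms loses real events.
3. Rerun rMATS on the same alignments with the same settings.
4. Match events by type and coordinates, and pull out those significant only with the merged annotation.
5. Take about 20 from across that set and inspect split reads at every defining junction. This is the step that matters most. A cassette exon needs reads joining it to the upstream exon, reads joining it to the downstream exon, and reads skipping it. Pool cold and control, since a true switch may show only one path in each group.

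If the extra calls are few or well supported, keep rMATS and the merged annotation. Do not throw those calls away merely for being extra.

If many lack support, move to EventPointer BAM. Its call counts stay stable with surplus isoforms and it makes fewer false calls in that setting, at about 30 times the runtime. Should you need to stay with rMATS, screening the entire list for split-read or long-read evidence of both paths is worth trying, although I cannot promise how well it will clean the list.

In that case, give the student only events with both paths verified, and have the important ones confirmed by RT-PCR first.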